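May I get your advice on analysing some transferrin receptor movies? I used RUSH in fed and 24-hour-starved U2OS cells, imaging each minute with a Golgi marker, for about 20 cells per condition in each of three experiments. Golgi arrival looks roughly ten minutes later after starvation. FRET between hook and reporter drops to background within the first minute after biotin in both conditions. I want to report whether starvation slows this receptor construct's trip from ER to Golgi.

Go ahead with the standard RUSH analysis. Arrival times mislead when a treatment slows biotin uptake or unhooking, which can make several reporters late together. That is why a claim about general export needs a second release mechanism and an endogenous cargo with no trigger. Your FRET measurement shows that unhooking finishes promptly in both groups, so it cannot explain a ten-minute gap. Your question also concerns just this construct, so the existing movies are enough.

Use the marker to outline the Golgi, taking in the fragments that starvation produces, and extract reporter intensity G up to its peak. For each cell, fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt) and calculate the half-time as ln(2)/k. If the residuals show an initial pause, include a lag and report that too.

Summarise the cells within each experiment, then calculate the starved-to-fed half-time ratio and its confidence interval across the three experiments. If the interval lies above one, state that starvation slows ER-to-Golgi transport of your transferrin receptor reporter.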